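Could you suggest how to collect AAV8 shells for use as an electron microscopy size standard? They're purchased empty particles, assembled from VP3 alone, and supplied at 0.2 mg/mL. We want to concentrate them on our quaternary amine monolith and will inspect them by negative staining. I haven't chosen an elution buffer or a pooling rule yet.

Pooling by elution position can combine different particles that happen to bind equally tightly, making the pool seem more uniform than it is. Ordinary AAV8 has such a pair. Some full capsids expose the VP1-unique region and may be less potent, yet band with the others in CsCl. They largely coelute without magnesium, whereas 10 mM MgCl₂ resolves them as a late peak.

That hidden population requires VP1, however. Your shells contain only VP3, which lacks the region altogether, so you have no reason to tune magnesium to find it.

Use a conventional method. Dilute into low-salt 20 mM Tris at pH 9.0 with your usual stabilizers, load, and elute with a NaCl gradient. Follow absorbance at 280 nm, pool the capsid peak, neutralize promptly and make your grids.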